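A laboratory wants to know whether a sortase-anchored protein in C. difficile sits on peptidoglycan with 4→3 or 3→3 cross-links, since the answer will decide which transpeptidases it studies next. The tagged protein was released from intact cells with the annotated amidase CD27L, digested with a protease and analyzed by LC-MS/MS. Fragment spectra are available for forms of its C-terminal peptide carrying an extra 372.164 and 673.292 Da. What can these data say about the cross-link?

The answer follows from tracking where each alanine goes.

Sortase joins the sorting-motif threonine to a stem whose four positions normally hold L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, with Gly occasionally fourth. After release and proteolysis, the mass added to the peptide depends only on residue counts:

Added mass in Da = 71.0371 × Ala + 129.0426 × Glu + 172.0848 × mDAP + 57.0215 × Gly.

An amidase acting alone leaves L-Ala on both stems of a dimer, which must then add at least 744.329 Da. However, the products reflect every hydrolase in the cells, as well as the lysin's true specificity. Candidates must therefore include either or both stems without position 1.

Subtracting that alanine gives 372.164 Da for positions 2–4, 358.149 Da for the Gly variant and 301.127 Da for positions 2–3. Joining the first and last gives 673.292 Da, a dimer containing just one alanine.

Because the equation ignores order, 372.164 Da also fits an untrimmed tripeptide. Fragmentation separates them. An exposed Glu leaves as 129.043 Da, giving y ions shifted by 243.122 Da, while a C-terminal alanine leaves with water as 89.048 Da. The untrimmed isomer should lose 71.037 and 200.080 Da. Require several agreeing ions that the protein's residues cannot explain.

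Next, confirm attachment through mDAP using threonine-containing y ions shifted by 172.085 Da. Look for alanine-free stems, possibly coeluting, to corroborate trimming, and treat readily lost additions of about 18 Da as possible water adducts.

The cross-link now follows. A 4→3 bridge would hold the dimer's only alanine internally, between two mDAP residues. Losing that alanine from a C terminus therefore supports a 3→3 link.

Stereochemistry remains inferred from wall chemistry. Evidence for trimming is limited, and testing whether CD27L itself does it requires purified, enzyme-free walls.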